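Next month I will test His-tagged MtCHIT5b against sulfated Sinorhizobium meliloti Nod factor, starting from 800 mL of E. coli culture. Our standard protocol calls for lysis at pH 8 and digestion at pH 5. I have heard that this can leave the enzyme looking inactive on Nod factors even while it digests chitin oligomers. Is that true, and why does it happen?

Yes, MtCHIT5b cleaves these Nod factors, and your protocol can miss that while oligomer hydrolysis remains visible. The reason is less clear: acid might hold the reaction back, activity might be lost in handling or in extraction near the tagged protein's pI of about 9, or the enzyme might be so slow that detection turns on batch quality and sensitivity.

It does release lipodisaccharides when you extract and elute it at pH 7.5, immediately add one eluate volume of glycerol and 0.47 eluate volumes of 500 mM sodium acetate (pH 4.0), and assay it fresh at pH 7. Use 0.25 µg/mL enzyme and 60 µM substrate for 12 hours at 37 °C. Analyse a butanol extract by C18 HPLC and identify the products by mass spectrometry.

Give half your pellet that treatment and half your standard one. Test matched amounts of each in pH 5 acetate and pH 7 phosphate, alongside empty-vector and oligomer controls. Take up whichever change exposes cleavage, and stay with your standard protocol only if it performs as well.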